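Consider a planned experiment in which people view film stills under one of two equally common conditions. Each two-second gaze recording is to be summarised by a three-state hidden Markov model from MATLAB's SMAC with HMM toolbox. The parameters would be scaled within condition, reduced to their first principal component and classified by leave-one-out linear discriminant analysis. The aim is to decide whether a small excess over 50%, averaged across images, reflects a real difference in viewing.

Start with the recordings, D. Fitting uses a random seed, s, so the parameters are F(D, s). With labels y, mean accuracy is A(F(D, s), y). In this pipeline, changing s moves A by a few percentage points even after averaging across images, and changes whether weak classification is significant.

A permutation test varies y while holding F fixed. Its verdict therefore belongs to one seed. Learning whether that verdict holds more widely requires varying s, which leads to these steps.

1. Held-out labels must not shape the features, yet scaling within condition uses them. Fit pooled scaling, components and classifier on training data alone. The leak may amplify the swings, but their size without it is unresolved, so they still need measuring.

2. A few seeds can coincide by luck, so specify 10 beforehand and refit every model under each. This supplies what permutation omits.

3. To make the runs comparable, cross-validate each with the true labels and the same 2,000 shuffles, respecting the design, for example by participant. Calculate p = (b + 1)/2,001, where b counts shuffles scoring at least as well as the true labels.

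4. Uninformative labels should score about 50%. If they score much more, inspect preprocessing, reduce features and rerun. With one component, average shuffled accuracy hardly changes between seeds, so its constancy cannot demonstrate stability.

5. Calculate the median across images as well. It varies less between seeds, but can exceed 50% when the mean does not, so compare it with shuffled medians.

6. When verdicts agree and the spread is small relative to the excess over chance, report the seeds and proceed. Otherwise, inspect images far below chance and give each seed's mean accuracy, shuffled accuracy and p. This makes the instability visible while leaving it in place.

Since the highest of ten accuracies is biased upward, never select it. Report the whole set, and declare the result fragile whenever significance differs among seeds.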